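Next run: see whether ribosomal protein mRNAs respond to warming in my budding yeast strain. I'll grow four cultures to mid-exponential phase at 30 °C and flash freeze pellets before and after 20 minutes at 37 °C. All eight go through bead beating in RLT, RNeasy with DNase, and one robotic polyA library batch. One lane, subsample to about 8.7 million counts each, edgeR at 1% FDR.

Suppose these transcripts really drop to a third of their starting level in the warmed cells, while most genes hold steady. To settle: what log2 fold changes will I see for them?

A fall to one third corresponds to a log2 fold change of −1.58, so the question is whether anything between the pellet and the fitted model shifts that ratio.

One possibility is uneven extraction. Bead beating, silica columns and polyA selection do recover some transcripts better than others, but each gene is compared with itself, so a constant recovery factor cancels. To shift the result by even half a log2 unit, warming would have to change the recovery of these mRNAs about 1.4-fold relative to other messages. Twenty minutes at 37 °C is a mild shock, mechanical disruption in guanidinium dissociates RNA–protein complexes in both conditions, and these transcripts are comfortably above the column's cutoff of roughly 200 nucleotides. A differential bias of that size is unlikely.

A second possibility is library composition. Ribosomal protein mRNAs are abundant, so their decline hands a larger share of reads to everything else. If they start at roughly 30% of counts, the pool shrinks to 80% of its original size. Scaling by total counts alone would then put them at about −1.26 and unchanged genes at about +0.32, and subsampling to equal depth would not correct this. However, edgeR's standard TMM normalisation sets its scale from the bulk of genes, which hold steady here, and so removes nearly all of that offset. Depth is ample too, since 8.7 million counts leaves thousands for a typical ribosomal protein gene even after the drop.

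With the usual TMM step (calcNormFactors or normLibSizes), the ribosomal protein transcripts should cluster around a log2 fold change of −1.6 for warmed versus starting cells, with most falling roughly between −1.4 and −1.8. Essentially all the well-expressed ones should pass 1% FDR, while the steady genes centre on zero.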